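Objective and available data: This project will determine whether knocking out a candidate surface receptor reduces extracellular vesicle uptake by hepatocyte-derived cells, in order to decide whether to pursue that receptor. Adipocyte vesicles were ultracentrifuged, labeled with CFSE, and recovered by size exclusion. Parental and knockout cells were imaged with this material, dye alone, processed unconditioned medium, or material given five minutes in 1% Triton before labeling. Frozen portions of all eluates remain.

We will first establish whether Triton actually eliminated the labeled particles, by comparing treated and untreated eluates using particle counts, fluorescence, and electron microscopy. Brief treatment can leave cellular signal almost unchanged, since both resistant vesicles and protein aggregates can carry CFSE through a column. Low dye and medium controls cannot exclude cell-derived aggregates, so a knockout effect could reflect a receptor for those instead.

Surviving bilayers will prompt a pilot with more detergent and longer exposure. Fluorescent particles lacking bilayers will prompt density gradient purification. Neither remedy is validated, so new eluates will be examined again.

Using equal volumes from equal starting material, we will calculate residual signal in each line as 100 × (treated − dye-only) / (untreated − dye-only), with confidence intervals across preparations. A dilution series will confirm sensitivity to loss.

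If particles are removed and the residual is low, we will compare detergent-sensitive signal between genotypes. Otherwise, we will compare dye-corrected, cell-associated CFSE-labeled material and defer any claim of a vesicle receptor.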